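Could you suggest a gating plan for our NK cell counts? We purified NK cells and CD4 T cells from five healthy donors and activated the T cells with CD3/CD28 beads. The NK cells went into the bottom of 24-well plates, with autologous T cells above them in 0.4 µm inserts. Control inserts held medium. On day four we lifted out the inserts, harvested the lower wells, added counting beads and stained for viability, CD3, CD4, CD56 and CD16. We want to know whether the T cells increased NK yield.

Most people would start by counting live CD3−CD56+ singlets, and that is the right choice for your plates.

That gate becomes unreliable when NK cells have been cultured in direct contact with activated CD4 T cells. They can then pick up surface CD3 and stain dimly for CD4, so strict exclusion discards real NK cells from the co-cultures. Such experiments need a label applied before mixing, or identification by positive NK markers. Your populations, however, were on opposite sides of a 0.4 µm membrane throughout. Soluble factors could cross, but the cells could not meet, so there was no opportunity for transfer by contact.

Go ahead with the conventional analysis.

1. Gate the counting beads separately, and select cells by scatter, keeping the scatter gate wide enough for enlarged, activated NK cells.
2. Select singlets and remove dead cells.
3. Plot CD3 against CD56 and take the CD3−CD56+ population. Set the boundary using your medium controls, and apply it to both conditions for that donor.
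4. Use CD16 to describe subsets. Do not require it, since some NK cells lack it.
5. Calculate NK cells per well as (NK events/bead events) × beads added, correcting for the fraction of the well that you stained.
6. Divide the yield under T cell inserts by the yield under medium inserts for each donor. Analyse the five donors as pairs, for example with a paired test on log counts.

As you gate, you should see the NK population at the same CD3 level in both conditions. Any distinct CD3-bright cells are likely to be T cells left over from purification, and should be excluded as usual. You do not need to repeat the cultures with a tracking dye. Your result will describe the effect of factors that cross the membrane, and will leave open what direct contact might add.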